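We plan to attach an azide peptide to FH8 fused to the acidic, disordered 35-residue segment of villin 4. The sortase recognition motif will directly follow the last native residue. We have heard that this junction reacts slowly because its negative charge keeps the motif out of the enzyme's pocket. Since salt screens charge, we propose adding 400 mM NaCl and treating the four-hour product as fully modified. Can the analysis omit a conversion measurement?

Conversion will be measured. This direct villin junction does ligate slowly, and it is unfinished at four hours even with a large excess of triglycine. The neighboring acidity is probably responsible, but hindered entry into the pocket is only one possible explanation. The motif may instead need more room and a small, flexible neighbor, which salt would not supply. The established remedy at this junction is a spacer, so the analysis will proceed as follows.

1. We will set the minimum acceptable conversion before starting, based on how much unmodified protein the later click reaction can tolerate.

2. We will prepare the direct fusion and two versions with a spacer just before the motif. One will carry a single glycine, and the other a ten-residue linker of two G4S repeats.

3. Reference reactions will contain 50 µM substrate, 10 µM heptamutant sortase A and 10 mM triglycine in 20 mM PIPES pH 6.8 and 50 mM NaCl, at room temperature. In these conditions, one glycine gives over 90% conversion within four hours, and the longer linker gives complete conversion within 30 minutes.

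4. We will run all three constructs side by side with the azide peptide at its intended concentration. The direct fusion in high salt can be an additional tube.

5. We will stop aliquots at 30 minutes and four hours. Conversion will be estimated by intact mass spectrometry as product signal divided by the sum of product and substrate signals.

6. Faster ligation with a spacer will implicate the junction, whatever the mechanism. If conversion is poor and even the long linker brings no gain, we will examine the enzyme, peptide and conditions.

We will keep the direct fusion if its measured conversion meets our threshold. Otherwise, we will use the shortest spacer that does.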